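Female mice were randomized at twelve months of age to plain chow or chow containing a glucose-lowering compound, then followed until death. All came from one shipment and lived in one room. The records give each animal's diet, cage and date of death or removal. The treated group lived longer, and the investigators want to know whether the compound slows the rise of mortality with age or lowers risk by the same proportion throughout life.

Repeat the experiment in an independent cohort before choosing either explanation. The need follows from how deaths determine the fit.

Let risk at time t after randomization follow the Gompertz hazard, h(t) = a·exp(bt), with baseline a and slope b. Dividing treated by control hazard and taking logarithms gives

log HR(t) = Δlog(a) + Δb·t.

Deaths cluster around some time T, where the data fix the log hazard ratio near a value L. Hence

Δlog(a) ≈ L − Δb·T.

Many splits therefore give the same benefit. Extra early deaths among treated mice raise the baseline and force a flatter slope, imitating slower aging. Husbandry may shift death timing for a whole cohort, and that cohort's intervals omit such variation, however narrow they are.

So fit each cohort separately. Variances of independent estimates add, giving

z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²),

and likewise for Δlog(a). Magnitudes above about 2 indicate disagreement. Classify only when direction and size recur. Until then, report the Cox hazard ratio and survival curves. The algebra shows how a split can fail to replicate, but how often it does is unknown.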